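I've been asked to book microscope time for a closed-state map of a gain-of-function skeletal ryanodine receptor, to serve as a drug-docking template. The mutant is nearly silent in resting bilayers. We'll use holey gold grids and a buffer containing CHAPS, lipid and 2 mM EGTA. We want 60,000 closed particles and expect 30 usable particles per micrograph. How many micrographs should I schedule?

Most people would ask about stray calcium opening the channel, but the EGTA takes care of that.

The easy answer, 2,000, assumes that a protein behaves the same after being moved into a vast excess of something meant only to keep it comfortable. At such an excess, feeble interactions add up. I remember that concentrated MES buffer, added just to hold pH, can suppress lipopeptide production by Bacillus, possibly directly or through a contaminant, and the acidity gets the blame.

My equivalent is CHAPS with lipid. For this receptor the preparation can act as an activator, probably through the detergent, so a sensitized mutant may be mostly open even though it rests closed in bilayers and wild type stays closed beside it. Not every mutant tips over, but if ours does, I'll run out of time with too few closed particles.

Before booking, I'll ask for bilayer recordings of mutant and wild type with 2 mM ATP at 40 nM free calcium. A much more active mutant would warn me of an open majority. Then I'll classify pilots of both, identically prepared and processed, and read the mutant's fractions against wild type's. The booking will be 60,000/(30 × f), where f is the mutant's closed fraction, so one fifth closed would mean 10,000 micrographs, plus a margin. If no closed class appears, I'll pilot calcium-free calmodulin with both proteins before committing the time.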